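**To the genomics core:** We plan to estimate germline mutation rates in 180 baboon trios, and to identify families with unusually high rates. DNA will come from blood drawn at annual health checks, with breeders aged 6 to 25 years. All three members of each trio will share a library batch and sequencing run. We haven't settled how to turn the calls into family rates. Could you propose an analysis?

**Reply:** Batch differences between parents and offspring would be the obvious concern, but processing each trio together deals with them.

We'd pay more attention to your use of a renewing tissue as the record of what a parent could transmit. If one cell lineage expands after losing some DNA, the record develops a gap, and everything inherited from within that gap is scored as new.

In humans, a deletion in a dominant blood clone can add hundreds of false de novo calls this way. We don't know how often it happens in baboons, so this is a suspicion to test. If it does, one infant could raise your colony average considerably and make its sire or dam appear to be a mutator.

We therefore won't read an extreme count as a germline rate until we've excluded a deletion in a parent's blood, which ordinary quality filters can miss. We'll model counts against parental ages using your own animals, since the human baseline doesn't apply, and plot each outlier's calls by position. For a regional cluster, we'll compare both parents' heterozygosity with that of other colony members, and look for reduced depth and rare alternate reads. Inbreeding also produces homozygous stretches, so doubtful cases will need a second parental tissue, which should be heterozygous if the loss is confined to blood. We'll then mask confirmed regions, recount, and refit without the affected trios.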